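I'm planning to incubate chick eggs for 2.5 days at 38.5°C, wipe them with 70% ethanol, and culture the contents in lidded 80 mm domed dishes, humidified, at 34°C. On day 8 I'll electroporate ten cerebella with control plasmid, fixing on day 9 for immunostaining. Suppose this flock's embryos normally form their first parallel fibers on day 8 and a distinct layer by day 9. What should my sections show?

Let's draw two timelines, one for days in the incubator and one for developmental age. The flock's schedule of first fibers on day 8 and a layer by day 9 assumes normal incubation at about 37.5 to 38.5°C. Our embryos get that for 2.5 days, and then spend 6.5 days at 34°C. They make too little heat at this age to warm themselves, so they develop at the pace the incubator sets.

How much slowing would matter? The fibers appear only a day before we fix, so losing just over a day, or about 15 to 20% of the time in culture, would remove them altogether. A drop of 4.5°C should cost more than that. As a rough estimate, we might get 60 to 75% of the normal rate. That puts us at a developmental age of about 6 to 6.5 days at electroporation, and about 6.5 to 7.5 days at fixation. Culture without the shell tends to add some delay, and prolonged cooling will probably reduce survival too.

We could also wonder whether electroporation damages the fibers. It can cause local injury, but wiping out a whole layer would take gross damage, and the untransfected side gives us a comparison. Here both sides should look equally immature.

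So we should expect a small, young cerebellar primordium, with a thin or barely formed external granule layer, few if any parallel fibers, and no distinct fiber layer. Earlier axon tracts may stain and the plasmid may express well, but the missing layer would reflect developmental delay. To see the normal pattern, we should keep the dishes at about 37.5 to 38.5°C and confirm Hamburger–Hamilton stage 34 or so at electroporation and stage 35 at fixation. If 34°C was a slip for stage 34, we just need to correct the protocol.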